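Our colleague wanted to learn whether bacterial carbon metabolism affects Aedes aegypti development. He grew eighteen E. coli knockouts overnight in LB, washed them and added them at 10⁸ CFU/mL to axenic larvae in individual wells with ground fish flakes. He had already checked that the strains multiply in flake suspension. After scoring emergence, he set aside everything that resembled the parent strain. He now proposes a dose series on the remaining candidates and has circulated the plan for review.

The strains he set aside need to go back in. An inoculum of 10⁸ CFU/mL can completely mask a large developmental defect, probably because larvae digest the LB-grown cells and gain nutrients that the mutant could not supply when growing on flakes. A dose series restricted to his candidates cannot find what the first round concealed. All eighteen should be screened from a low inoculum, as follows.

1. He should try the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL, including axenic wells and, if available, a mutant known to be defective. The lowest dose giving dependable development becomes the screening dose, normally 10³.
2. He should dilute washed cultures serially in sterile water, calculating the addition as target density times final volume divided by stock density. A 10⁹ CFU/mL suspension diluted 10,000-fold gives 10⁵, and 200 µL of that in a final 20 mL gives 10³. Plating will verify the dose.
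3. Every knockout should be tested at that dose with the same ration. Parallel wells at 10⁸ will show whether a heavy inoculum rescues any defect.
4. He should follow CFU in the water and in washed larvae, including fourth instars. Growth in flake suspension does not guarantee colonization.
5. He should score adulthood, stalling, pupal death and development time, then analyze adulthood with a binomial mixed model. Experiment is a random effect, as is flask if any are shared.

Fewer adults despite normal bacterial numbers would suggest a metabolic contribution, which he should confirm by restoring the gene. Rescue at 10⁸ would fit compensation by bacterial biomass without proving it. Fewer adults with low numbers would remain ambiguous and call for intermediate doses.

The evidence for masking is narrow, so he may find that his discarded strains really are normal. Comparing the two doses in his own wells is how he can tell.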